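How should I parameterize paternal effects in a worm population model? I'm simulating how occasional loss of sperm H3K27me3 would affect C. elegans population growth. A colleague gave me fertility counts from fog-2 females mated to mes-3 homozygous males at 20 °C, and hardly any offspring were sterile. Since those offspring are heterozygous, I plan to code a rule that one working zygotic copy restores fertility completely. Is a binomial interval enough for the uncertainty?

An interval would miss your largest uncertainty, which is whether there was anything to rescue. This sterility is reported to appear only if the mother is heterozygous for mes-3 and homozygous for fem-2(ts). Given such mothers, expect most heterozygous offspring to be sterile too. Your rule could assign a maternal effect to the zygote.

Make sterility conditional on sperm marking, offspring genotype, maternal genotype and temperature history.

To estimate protection, ask your colleague to run mes-3(bn35)/hT2-GFP; fem-2(b245ts) parents beside the existing cross. The mothers should be self-sterile, GFP-positive daughters of L4s placed at 24 °C. Homozygous fathers and their heterozygous control brothers should grow at 15 °C, where mating and offspring development also occur. Get at least three independent repeats.

For each offspring genotype, calculate the sterile fraction with unmarked sperm minus that with marked sperm. The homozygote excess minus the heterozygote excess estimates zygotic protection, which should be modest.

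Don't transfer those rates to wild-type populations. The maternal requirement itself rests on limited evidence, and checking it means changing feminizer and rearing temperature individually.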